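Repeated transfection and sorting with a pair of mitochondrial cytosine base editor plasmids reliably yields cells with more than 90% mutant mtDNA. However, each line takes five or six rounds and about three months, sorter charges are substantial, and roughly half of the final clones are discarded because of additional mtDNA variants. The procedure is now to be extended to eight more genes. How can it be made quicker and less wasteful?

The best single change is probably to deliver the editors as mRNA and clone earlier. Repeated plasmid exposure is the likely source of the extra variants, whereas mRNA gives a short pulse and often reaches enough cells to make sorting unnecessary.

First, compare three or four pairs per gene in one transfection, choosing on target editing relative to bystander edits. With G1333 splits and a central target C, put the C-terminal half on the TALE recognising the strand opposite that C. This usually edits better, but check one reversed pair. Include high-fidelity DddA variants such as T1391A, which reduce off-target editing at some cost in activity. Reserve DddA6 or DddA11 for stubborn sites, as they can be dirtier.

Electroporate capped, modified mRNA, titrating around 0.5 to 2 µg per half per million cells, and repeat every 7 to 10 days. Maintain cells with 1 mM pyruvate and 50 µg/mL uridine so that highly edited ones are not lost. Sanger sequence and freeze each round.

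Once the pool reaches 60 to 70%, clone by limiting dilution, since individual cells may already exceed 90%. Screen about 48 clones by Sanger, then sequence whole mtDNA from the best few alongside the parent. Variants recurring across different targets may be pre-existing, in which case start from a sequenced parental subclone.

Pilot this on one finished gene, then run the eight in two parallel batches. If mRNA disappoints, give the two plasmids different drug resistance markers and replace sorting with brief double selection. Lower their expression with a hammerhead ribozyme before the polyadenylation signal, by joining the halves with T2A on one plasmid, or both. This can bring off-target editing near background, but recheck target editing, which may also fall.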